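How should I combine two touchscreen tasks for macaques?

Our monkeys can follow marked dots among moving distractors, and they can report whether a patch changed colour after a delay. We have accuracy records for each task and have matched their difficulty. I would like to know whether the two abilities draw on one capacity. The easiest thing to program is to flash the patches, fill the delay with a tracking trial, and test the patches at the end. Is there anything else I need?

Best answer: Change the schedule. When tracking sits inside the delay, colour memory can absorb the whole loss and tracking can look independent, even with matched difficulty and no earlier response interfering.

Present the patches and target cues together, and run motion and retention over one interval. Display both probes at once, and only then signal which single, randomly chosen judgement earns the reward. Compare each task with its solo accuracy on identical displays. This advice rests on limited human evidence, so check each monkey for a loss in both tasks.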